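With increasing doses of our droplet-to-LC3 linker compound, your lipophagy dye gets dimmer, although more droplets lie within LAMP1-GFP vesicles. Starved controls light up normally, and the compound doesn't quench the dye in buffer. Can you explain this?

The likeliest explanation is that forcing droplets into lysosomes is weakening their acidification. Assuming the dye is acid-activated, it then undercounts delivery most at your highest doses, whereas LAMP1-GFP only reports location. Your compound could also raise lysosomal pH directly, particularly if it's a lipophilic weak base. The starvation and buffer controls don't exclude either.

To separate these, starve cells until the dye is bright, then add your top dose for 30 to 60 minutes, with vehicle and 100 nM bafilomycin alongside. Run LysoTracker in parallel wells. If both signals fade quickly, the compound is probably neutralising lysosomes directly. If they fade only after longer treatment, try an analogue that can't bind LC3, or ATG5 knockout cells. Dimming that persists suggests an off-target effect, while dimming that disappears suggests overload. For either, lower the dose or use a pulse followed by a few hours' washout. A direct pH effect may ultimately need a less basic analogue.

If acidity is normal in the droplet-containing lysosomes, the compound may be displacing or quenching the dye inside droplets, where both can become far more concentrated than in buffer. Repeat the quenching test in a triglyceride emulsion at about pH 4.5, and try changing the order of staining and treatment. Interference there means you need another readout, such as an mCherry-GFP-PLIN2 reporter, although that also depends on acidity.

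It's also possible that labelled droplets are digested and the dye disperses before you image. In that case, an early time course should show a rise before the fall, and Lalistat 2 should preserve the signal.

Before claiming increased lipophagy, count LAMP1-enclosed droplets in z-stacks with a spectrally separate neutral lipid stain. If the fraction of these that light up falls with dose, use enclosure counts to measure delivery. Also measure cellular triglyceride with and without Lalistat. Loss that Lalistat prevents supports lysosomal breakdown, whereas more enclosed droplets with unchanged triglyceride suggests that they're piling up undigested.

Loss despite Lalistat could mean lysosomal exocytosis, though that needs testing for your compound. Check surface LAMP1 on unpermeabilised cells and triglyceride in serum-free medium after about six hours. If both rise, even enclosure counts understate total delivery.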